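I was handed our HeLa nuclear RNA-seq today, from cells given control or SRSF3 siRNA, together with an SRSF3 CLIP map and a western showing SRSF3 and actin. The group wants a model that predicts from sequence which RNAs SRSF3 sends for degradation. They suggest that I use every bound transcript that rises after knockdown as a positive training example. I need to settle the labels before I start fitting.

Those labels could teach my model to recognize ordinary exosome substrates. Silencing SRSF3 in HeLa also depletes the adaptor NEXT, so even a CLIP-positive RNA may rise because decay is generally impaired. First I will request a blot of both conditions for RBM7, ZCCHC8, MTR4 and RRP40, alongside SRSF3 and actin, with diluted control lysate for scale. I will also check promoter upstream transcripts in the reads. If NEXT is reduced or goes unmeasured, my label becomes "SRSF3-dependent, directly or indirectly," and I cannot present the model as predicting direct targeting.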